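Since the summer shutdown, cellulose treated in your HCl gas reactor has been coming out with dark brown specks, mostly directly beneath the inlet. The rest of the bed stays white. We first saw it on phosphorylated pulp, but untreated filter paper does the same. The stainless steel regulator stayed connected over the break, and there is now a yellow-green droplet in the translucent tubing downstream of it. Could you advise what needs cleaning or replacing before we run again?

The regulator has most likely corroded and is spraying acidic metal chlorides onto the bed, so please don't run again until it and the tubing are replaced. Moisture entering over the break would have formed hydrochloric acid, which attacks stainless steel to give a yellow-green liquid. Specks beneath the inlet, even on plain paper, fit that well.

1. Close the cylinder, vent through the scrubber and purge with dry nitrogen. Work under extraction with goggles, a face shield and acid-resistant gloves. If the cylinder valve is corroded or stuck, don't force it, and call the supplier. If it leaks, leave and raise the alarm.
2. Replace the regulator with one rated for anhydrous HCl, ideally Monel with a purge assembly, using a new gasket. Tag the old one for specialist service or disposal, since rinsing won't repair a pitted seat or diaphragm.
3. Replace the downstream tubing and any inlet filter or frit, saving the droplet for testing. Inspect the valves, gauge and relief device, and replace anything stained or pitted.
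4. Wash glass and PTFE parts with dilute HCl, then deionized water, and dry thoroughly. Collect the washings as acidic metal waste.
5. Check whether scrubber liquid could have sucked back, and fit an empty trap and check valve if they're missing.
6. Reassemble, leak-test with nitrogen, purge dry and run filter paper under your usual conditions. If it stays white and the tubing stays dry, you can resume.

For quick confirmation, dilute the droplet and add a drop of 3% peroxide, then thiocyanate. Red indicates iron. Test dilute acid extracts of a speck and a white area in the same way. If specks persist after the repair, look for an overlooked metal fitting, then ask the supplier about the cylinder.

Discard the speckled batches, because phosphate groups hold iron tightly. To prevent a repeat, purge with nitrogen after every run, and before long breaks remove the purged regulator, store it dry and cap the cylinder outlet.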